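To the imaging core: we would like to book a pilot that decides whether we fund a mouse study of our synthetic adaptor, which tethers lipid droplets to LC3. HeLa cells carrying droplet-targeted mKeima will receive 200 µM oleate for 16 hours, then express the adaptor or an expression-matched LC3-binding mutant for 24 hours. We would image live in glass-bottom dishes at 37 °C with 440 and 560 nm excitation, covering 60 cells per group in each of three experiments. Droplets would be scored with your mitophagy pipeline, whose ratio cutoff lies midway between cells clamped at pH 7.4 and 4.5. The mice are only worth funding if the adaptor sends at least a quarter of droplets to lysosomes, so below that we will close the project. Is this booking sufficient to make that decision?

We can start with the comparison, which is sound: the matched mutant controls for expression and basal turnover, and live imaging preserves lysosomal pH. Three experiments of 60 cells should also separate a large effect from a small one, provided we are counting the right thing.

A midpoint cutoff suits mitophagy because a mitochondrial fragment is usually swallowed whole, so all its Keima turns acidic together. Does that hold for our droplets? After 16 hours of oleate they can be large and clustered, and our reporter sits on their surface. Small droplets may be engulfed whole, but larger ones can be eaten piecemeal. An acidic portion would then be averaged with the neutral surface beside it, and the object could score negative despite real delivery. An engulfed droplet within a cluster could be missed in the same way. Clamping cannot test this, because it shifts all the reporter at once.

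Could we just lower the cutoff or count red puncta? Keima survives in lysosomes after the lipid is digested, so one punctum might represent several droplets, a fragment, or reporter stripped from the surface. The error could therefore run either way. The mutant will not cancel it, because our threshold is an absolute fraction, and more cells would only measure the same bias more precisely. We do not know that this miscounting will be large, but a low score would close the project, so we need a measure that follows the lipid.

I am fairly confident that the booking alone is insufficient. We should keep it and add parallel dishes of both constructs, with and without the lysosomal lipase inhibitor lalistat 2 during expression, stained for neutral lipid and a lysosomal marker in channels compatible with Keima. With digestion blocked, delivered lipid accumulates where we can measure it. We should then restate the one quarter criterion as the share of droplet lipid reaching lysosomes above the mutant background, and decide on that.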